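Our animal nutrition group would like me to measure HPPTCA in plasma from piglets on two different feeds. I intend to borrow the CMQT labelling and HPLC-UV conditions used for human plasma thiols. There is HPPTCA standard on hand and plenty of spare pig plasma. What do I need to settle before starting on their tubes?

The main thing is how long the tubes stand after precipitation. In human plasma, the HPPTCA peak increases for about five hours at room temperature once CMQT and acid are in, and then holds for at least 48 hours. Cysteine stays almost flat all along. If pig plasma behaves similarly, prompt injections would miss much of the HPPTCA, and run order could masquerade as a feed effect.

I will therefore reduce the plasma, label at pH 7.4 for five minutes, add perchloric acid, and leave the mixture on the bench for five hours before spinning. Calibrators get identical treatment.

Those times come from human plasma, so I shouldn't assume they transfer exactly. I can divide some spiked pig plasma, spin and inject one portion at five hours, and give the others longer, up to the length of my intended queue. I will judge by the HPPTCA area, since cysteine says nothing about completion. If the areas agree within normal assay variation, I will run both feed groups on the five-hour schedule.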